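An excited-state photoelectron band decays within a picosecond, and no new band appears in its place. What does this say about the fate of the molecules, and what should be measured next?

It shows only that the molecules have left the state or geometry your probe ionises efficiently. It doesn't establish that they have returned to the ground state, or that any intermediate is short-lived.

With a UV probe, I'd first suspect population moving out of the detection window. Relaxation into a dark singlet or triplet, or distortion on the same surface, can raise the vertical ionisation energy beyond the photon energy. Internal conversion to a hot ground state looks much the same, as does dissociation into fragments that are hard to ionise. A state can also be within reach but have a small cross section. In particular, ionisation tends to leave the existing hole in place, so a state with a deep hole may stay hidden even when the lowest cation state is accessible.

Look at your existing spectra first. A band sliding towards zero kinetic energy suggests escape from the window, so its decay may underestimate the lifetime. Fading in place favours transfer to another state. For each candidate, including triplets, compare your probe energy with the calculated vertical gap to the cation state with the same hole.

Next, raise the probe photon energy, ideally above both those gaps and the ground-state ionisation energy with a VUV or XUV source. Otherwise, try 200 nm if you are now using less. Average well at negative delay and about 0.2, 2, 20 and 200 ps, subtracting single-colour backgrounds. A new band well below the ground-state binding energy suggests a dark excited state, a broadened ground-state spectrum suggests hot molecules, and sharp new features suggest fragments. Check high binding energies too, where a state with a deep hole would appear.

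If you can't change the probe, use transient absorption to look for surviving excited states and bleach recovery, remembering that solvent can change the kinetics.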